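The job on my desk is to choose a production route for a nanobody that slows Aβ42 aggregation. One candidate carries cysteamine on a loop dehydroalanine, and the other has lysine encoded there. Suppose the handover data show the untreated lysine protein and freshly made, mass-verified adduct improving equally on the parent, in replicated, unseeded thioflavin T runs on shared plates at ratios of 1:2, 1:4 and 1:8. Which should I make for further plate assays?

I'd worry if the case for lysine rested on its resemblance to the adduct. That reasoning breaks down at position 138 of DesAb-Aβ(3–9), where cysteamine improves inhibition in vitro and encoded lysine doesn't carry the improvement over, treated or not.

Here, though, I would already have the comparison that decides the matter. The lysine protein is untreated, just as I would produce it. The adduct is fresh and verified, so it is a fair benchmark. Both beat the parent by the same amount at matched concentrations, in the very assay we intend to use. Whatever produces the gain in this nanobody, the encoded protein has it, and I don't need the mechanism to choose a route.

Keeping the chemistry would add two reactions and a cleanup to each batch with no benefit in activity. I'll verify the plasmid, express and purify as usual, and check mass, purity and concentration before aliquoting. The lysine variant becomes our production protein.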